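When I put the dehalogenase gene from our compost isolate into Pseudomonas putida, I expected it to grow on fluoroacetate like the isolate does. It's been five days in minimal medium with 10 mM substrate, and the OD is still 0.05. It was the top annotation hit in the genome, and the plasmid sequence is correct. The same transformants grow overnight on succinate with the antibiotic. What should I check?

First check that the gene really encodes a fluoroacetate dehalogenase, because annotation predicts this poorly and many hits only dechlorinate. Grow the transformant on succinate, with inducer if needed, and incubate its lysate with 10 mM fluoroacetate at 30 °C and pH 8 to 9. Measure fluoride after an hour and overnight, alongside empty vector and lysate from the isolate grown on fluoroacetate. Test chloride release from chloroacetate too.

If only chloroacetate reacts, you probably have the wrong gene. Search the genome with characterized fluoroacetate dehalogenases, whose homologs are often labeled alpha/beta hydrolases. If neither reacts, check soluble and insoluble fractions on a gel. Change the promoter or ribosome binding site if protein is absent, or express cooler if it is insoluble.

If the lysate releases fluoride, look at the host. Start a culture on 10 mM glycolate today, since that is the product and some P. putida strains assimilate it poorly. Failure there calls for adaptation on glycolate or another host. If glycolate supports growth but intact cells release little fluoride, look for a transporter beside the isolate's gene and coexpress it.

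To check toxicity, add 1, 2 and 10 mM fluoroacetate to succinate cultures. If it inhibits growth, start induced cells at 1 to 2 mM with a little succinate.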